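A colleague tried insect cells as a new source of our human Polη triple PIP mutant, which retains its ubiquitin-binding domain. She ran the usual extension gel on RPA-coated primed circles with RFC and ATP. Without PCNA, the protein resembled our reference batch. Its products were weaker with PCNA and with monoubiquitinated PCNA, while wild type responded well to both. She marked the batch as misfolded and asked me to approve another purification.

**Review:** This batch should be accepted. She expected it to ignore PCNA and gain something from ubiquitin, but a sound triple mutant is inhibited by both clamps. Loading probably makes the primer end less accessible, and ubiquitin binding stimulates only when a PIP box remains.

She should record each clamp lane's extended fraction divided by the no-PCNA fraction, expecting values below one. Normal basal activity already supports intact catalysis. As the mechanism is unproven, I suggest repeating without RFC, which should remove the decrease if loading causes it.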